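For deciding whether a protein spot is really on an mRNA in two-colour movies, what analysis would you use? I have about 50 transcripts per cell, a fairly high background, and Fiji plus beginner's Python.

I'd track the mRNAs, then measure protein intensity at those positions. With high background, that is more reliable than detecting spots in both channels, and much more informative than Pearson or Manders coefficients.

First align the channels using multicolour beads. Track the mRNAs in Fiji's TrackMate with the LoG detector, a diameter near 0.4 to 0.5 µm and gap closing of two frames, then export the coordinates. In Python, take the mean protein signal in a disc of 2 to 3 pixels radius at each position and subtract the median of a surrounding ring. You only need tifffile, numpy and pandas.

Repeat this with the tracks shifted by about 1 µm, staying within the same cell compartment, to see what chance looks like. Call an mRNA bound when its signal exceeds the 99th percentile of that control for three to five consecutive frames, and run the same rule on the shifted tracks to get your false positive rate. Check with a fast pilot movie that visits last that long, since even a tight binder like PP7 coat protein can leave a single site within seconds. Summarise per cell, and include a reporter lacking the binding site and an mRNA-only sample for bleed-through.

If the protein spots are bright enough to track, you can instead require both spots to move together within about 250 nm. If they're very faint, average small crops centred on the mRNA along each track. A real partner appears as a central spot while the background smooths out.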